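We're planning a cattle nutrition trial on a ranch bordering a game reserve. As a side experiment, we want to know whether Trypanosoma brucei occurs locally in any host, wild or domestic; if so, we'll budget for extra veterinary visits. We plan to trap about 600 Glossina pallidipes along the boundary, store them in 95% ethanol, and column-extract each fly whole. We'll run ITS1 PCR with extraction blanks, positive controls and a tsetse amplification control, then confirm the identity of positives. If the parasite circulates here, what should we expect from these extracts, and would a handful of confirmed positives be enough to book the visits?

I should expect few positives even if T. brucei is well established. Mature salivary gland infections usually occur in well under 1% of wild tsetse, although whole flies also contribute midgut infections and parasites in recent blood meals. If I guess that 0.5–2% carry detectable DNA, 600 flies would give three to twelve positives, probably outnumbered by T. congolense and T. vivax. At 0.5% I would find none about one time in twenty, and at 0.1% more than half the time, so an empty result would not establish absence.

Could fly material hide the signal? A whole fly yields perhaps a few micrograms of DNA against about 0.1 picograms per trypanosome. But the ribosomal target is multicopy, and an established infection contains thousands of parasites or more, so a few percent of the eluate should hold ample template. Ethanol preserves it, columns remove most inhibitors, and the tsetse control will expose failed extracts. Contamination could produce a handful of bands, but the blanks and confirmation address that.

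A positive might reflect only an infected meal, with the fly never becoming infectious. That would matter if I were estimating transmission, but the question is whether the parasite occurs in any host, and either route leads back to an infected vertebrate. Would that animal be local? Flies move hundreds of metres to about a kilometre a day, with little consistent direction, so over several weeks they mostly sample hosts within several kilometres. That suits a ranch and its adjoining reserve.

ITS1 alone cannot separate T. brucei from other Trypanozoon, notably T. evansi. However, T. evansi cannot establish in tsetse and would linger only briefly after a meal, making it a poor explanation for several positives, whose identity will be checked anyway.

I would run the survey as planned and expect mostly negative extracts. A handful of confirmed positives with clean blanks carries little risk of falsely indicating local T. brucei, and is enough to book the visits.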